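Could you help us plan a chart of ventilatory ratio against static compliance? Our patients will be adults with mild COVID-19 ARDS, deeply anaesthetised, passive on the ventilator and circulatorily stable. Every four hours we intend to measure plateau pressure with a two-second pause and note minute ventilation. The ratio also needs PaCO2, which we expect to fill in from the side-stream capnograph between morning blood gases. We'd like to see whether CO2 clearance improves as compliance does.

Your ratio is directly proportional to PaCO2, and ordinary end-tidal readings in ARDS are about 10 mm Hg too low because of dead space. They would make clearance look considerably better than it is. Don't assume your two-second pause cures this.

Record compliance and minute ventilation first, on the usual settings. Then, if the patient can tolerate apnoea, switch to 10 breaths per minute with inspiration to expiration near 1:2. Hold at full inspiration for 10 seconds, note the PCO2 as the first 4-second exhalation finishes, and switch back. That reading loses the entire average underestimate and sits 1–2 mm Hg above the preceding PaCO2. Enter it here:

Ventilatory ratio = minute ventilation in mL/min × PaCO2 / (predicted body weight in kg × 100 × 37.5).

Individual errors can reach about 8 mm Hg, or a fifth of the ratio at a PaCO2 of 40, so discount small movements. Also, don't interpret the closed gap as dead space resolving.

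Build the chart from post-hold values. Use blood gases if ARDS becomes severe, the circulation becomes unstable, or that margin would change treatment.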